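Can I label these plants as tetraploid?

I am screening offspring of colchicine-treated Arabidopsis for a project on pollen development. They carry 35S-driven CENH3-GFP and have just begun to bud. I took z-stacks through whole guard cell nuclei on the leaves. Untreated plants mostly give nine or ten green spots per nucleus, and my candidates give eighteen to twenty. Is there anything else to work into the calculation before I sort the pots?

Arabidopsis male cells carry a naturally fluorescent green spot from meiosis until the mid-uninucleate microspore stage, even without a transgene. Anyone counting centromeres in spores therefore needs late uninucleate ones. You imaged guard cells, which lie outside that lineage, so use your counts as they stand.

With five chromosomes per set, eighteen to twenty spots fits a tetraploid in which a few centromeres overlap. Go ahead and label the pots. Spot counting has not worked equally well in every lab, so keep checking each batch against your untreated plants.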